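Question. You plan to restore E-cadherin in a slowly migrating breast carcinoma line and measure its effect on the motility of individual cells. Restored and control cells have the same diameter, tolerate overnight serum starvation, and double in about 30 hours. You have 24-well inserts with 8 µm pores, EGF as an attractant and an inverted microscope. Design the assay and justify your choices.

Model answer. An obvious concern is that larger cells pass through pores less easily, but these lines are matched in diameter. They are unmatched, however, in another trait that could influence the outcome. A measurement with two determinants will separate groups that differ in either, whatever name we give it. Thus a binding assay based on the slowed rotation of a probe reads high in extracts full of nucleic acid, probably through viscosity, even with no target present.

E-cadherin joins cells to one another. On a crowded membrane, over a long incubation, restored cells could form clusters that stay above the pores. We would then exaggerate any loss of motility, or mistake a gain for a loss. Such a reversal can occur with the adhesion molecule L1CAM in prostate cancer cells, probably through clustering. In this breast line it is a suspicion to be tested.

The assay should therefore be sparse and short despite the cells' slowness. Seed about 2 × 10⁴ per insert, with a parallel series at 2 × 10⁵. Pilot both lines at 4, 8 and 16 hours, examining the upper surface before swabbing. Select the earliest countable time at which sparse cells remain mostly single, and count entire membranes. Similar restored-to-control ratios at both densities would argue against a crowding artefact. If they differ, report both and base the motility conclusion on the sparse inserts.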